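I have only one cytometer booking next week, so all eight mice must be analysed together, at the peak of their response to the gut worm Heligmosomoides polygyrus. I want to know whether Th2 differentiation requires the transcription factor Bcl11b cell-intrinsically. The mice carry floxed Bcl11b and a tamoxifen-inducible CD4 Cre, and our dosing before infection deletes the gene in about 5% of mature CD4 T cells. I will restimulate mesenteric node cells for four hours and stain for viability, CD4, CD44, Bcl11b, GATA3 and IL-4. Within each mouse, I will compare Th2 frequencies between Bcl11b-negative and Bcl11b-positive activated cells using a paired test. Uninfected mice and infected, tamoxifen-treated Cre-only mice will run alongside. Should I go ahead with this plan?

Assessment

Will 5% deletion leave enough cells? Infected mesenteric nodes should supply a few million CD4 cells. If 200,000 are acquired and a fifth are activated, about 2,000 will be both deleted and activated. A Th2 frequency of 20% then carries a counting error of about one percentage point, so eight paired comparisons should reveal any substantial requirement. The low deletion rate actually helps, because the remaining 95% sustain a normal infection and cytokine environment for both populations.

Could leftover protein or restimulation blur the classification? The response peaks one to two weeks after infection, ample time for Bcl11b to decay, and five divisions alone would dilute it about thirtyfold. Four hours of stimulation might lower staining somewhat, but the Cre-only mice will show where intact cells fall. Neither worries me much.

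What else could land in the negative gate? The panel has no T cell lineage marker, and some dendritic cells and lymphoid tissue inducer cells express CD4. They are typically CD44-high, lack Bcl11b and are not Th2-like, which is exactly the appearance of a T cell that failed to differentiate. Suppose they make up 0.5% of CD4-positive events. The real targets are 5% of 20%, or just 1%, so a third of the gate would be the wrong cells. A true Th2 frequency of 20% would read as 13% with no effect of the gene, and lower still if deleted cells expand poorly. That bias would recur in every mouse, so pairing would not remove it. The Cre-only mice would expose the background, but subtracting it across animals would be imprecise, and there is no second booking.

Go ahead, but add CD3 or TCRβ to the panel and gate on T cells before splitting by Bcl11b. I cannot be sure how large the contamination would be, but I am fairly confident that it could mimic a partial defect, and one antibody largely removes that risk.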